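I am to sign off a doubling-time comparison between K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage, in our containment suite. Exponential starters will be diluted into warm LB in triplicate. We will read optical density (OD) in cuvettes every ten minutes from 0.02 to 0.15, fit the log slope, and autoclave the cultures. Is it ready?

Detector saturation is the familiar objection, but these densities are well within a spectrophotometer's linear range. I am, though, using turbidity to follow cells with a built-in route to lysis, and any cells lost would be scored as growth that never happened. This lysogen can indeed sink to about 10-30% of its parent's final OD in plain LB, probably by induction, although that can't be assumed of every Stx2a phage.

That decline comes only once the culture enters stationary phase. Our starters are exponential, and we stop at 0.15, while LB still supports rapid growth. During that phase the lysogen can double as fast as its parent, and we are claiming nothing about yield. The ordinary fit therefore measures what we want. I'll approve the plan as written, with doubling time calculated as ln 2 divided by the slope of ln OD.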